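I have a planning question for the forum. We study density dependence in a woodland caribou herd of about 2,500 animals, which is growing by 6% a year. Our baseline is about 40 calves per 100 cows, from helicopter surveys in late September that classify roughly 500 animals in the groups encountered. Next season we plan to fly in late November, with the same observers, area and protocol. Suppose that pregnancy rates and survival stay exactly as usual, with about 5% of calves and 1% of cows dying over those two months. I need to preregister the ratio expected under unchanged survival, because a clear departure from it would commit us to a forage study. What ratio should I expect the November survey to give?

Mortality alone gives 40 × 0.95/0.99, or about 38.4 calves per 100 cows. The 6% annual growth adds nothing, because no calves are born between September and November. However, that calculation predicts the survey result only if cows with and without calves are sampled in the same relative proportions in both months.

Keeping the observers, area and protocol removes several sources of change. Calves will be larger but should remain recognizable at six months. Snow may improve visibility, which cancels from the ratio if it helps equally for all animals.

Grouping does not necessarily cancel. Late September falls around the rut, when woodland caribou gather in relatively well-mixed groups. By late November those groups have broken up or re-formed, and cows with calves may use different cover or group sizes from other cows. A helicopter preferentially finds large groups in the open. If mothers are disproportionately in small or concealed groups, the observed ratio would fall with no change in survival, and the opposite arrangement would raise it. An identical protocol cannot exclude this risk, and the stated facts cannot size it.

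Sampling noise also matters. If 500 animals include 300 cows and 120 calves, the standard error is roughly 40 × √(1/120 + 1/300), or 4.3 per 100 cows, treating animals as independent. That already exceeds the expected decline of 40 − 38.4 = 1.6.

About 38 is therefore a sound expectation for the herd, assuming a representative baseline, but confidence that a November survey will reproduce it is low. It should be preregistered as a mortality-only projection, with the forage study trigger tied to a retained late September flight. November counts should carry that commitment only once they have a baseline of their own.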